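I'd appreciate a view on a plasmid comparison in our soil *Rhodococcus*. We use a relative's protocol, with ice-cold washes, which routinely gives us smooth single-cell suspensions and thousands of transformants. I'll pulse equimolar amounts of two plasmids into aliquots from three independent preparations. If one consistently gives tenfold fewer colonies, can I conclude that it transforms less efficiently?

Borrowed washing conditions can mislead when they make the new organism aggregate. In *Nocardia cholesterolicum*, for example, cold washes can bring clumps and scanty colonies, probably because DNA and pulse reach the cells unevenly. Room-temperature washes tend to serve it better.

For that to affect you, your cells would have to clump in the cold. They stay single and transform well, which is exactly when cold washing should be retained.

So yes, a consistent tenfold gap would support lower efficiency for that plasmid, though it wouldn't tell you why. Keep your ice-cold washes, include the usual no-DNA control, and compare the plasmids within each preparation.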